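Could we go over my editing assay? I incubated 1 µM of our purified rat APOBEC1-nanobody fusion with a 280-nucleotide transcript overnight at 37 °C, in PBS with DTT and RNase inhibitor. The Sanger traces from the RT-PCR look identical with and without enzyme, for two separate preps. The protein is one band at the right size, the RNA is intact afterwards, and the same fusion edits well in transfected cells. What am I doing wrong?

My best bet is the PBS. Purified rat APOBEC1 fusions can be very sensitive to salt, possibly because it weakens RNA binding, so about 140 mM NaCl can push editing below what Sanger detects, roughly 5 to 10%. Editing in cells doesn't rule this out, since in your tube the enzyme has neither cellular cofactors nor anything for the nanobody to bind.

Repeat overnight at 37 °C with 10 to 100 nM RNA and 1 to 3 µM enzyme in 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and about 20 mM final NaCl. Count the salt in your protein stock: a quarter volume at 300 mM adds 75 mM, which can be enough to hide activity. Not every construct may be this sensitive, so check yours at 20, 50, 75 and 150 mM. Heat and snap-cool the RNA first, and leave out magnesium.

Run a no-RT PCR too. Leftover transcription template amplifies as unedited sequence and can hide real editing. If you get a band, repeat the DNase treatment and cleanup.

If low salt doesn't help, the other main possibility is inactive protein, since one band says nothing about folding or zinc content. The quickest test uses single-stranded DNA, which APOBEC1 deaminates much more readily. Incubate 1 µM enzyme with 100 nM labelled oligo containing a single C, preceded by T, for an hour at 37 °C in the low-salt buffer. Treat with uracil DNA glycosylase, heat in 0.1 M NaOH, and look for cleavage on a urea gel, using a uracil-containing oligo as the positive control. If only the control cleaves, check for aggregation by size exclusion and purify again without EDTA, ideally from insect or mammalian cells.

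If the protein is active, make sure the transcript has unpaired Cs preceded by A or U in AU-rich surroundings, ideally including a site that your fusion edits in cells. Tethering the nanobody through an RNA-bound target protein should help further.

Compare the traces with EditR, expecting only minor T peaks and remembering that edits appear as G to A in reverse reads. If they still look flat, send treated and untreated products for deep amplicon sequencing, which can resolve about 1% editing. Your existing PCR products will do if the no-RT control is clean.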